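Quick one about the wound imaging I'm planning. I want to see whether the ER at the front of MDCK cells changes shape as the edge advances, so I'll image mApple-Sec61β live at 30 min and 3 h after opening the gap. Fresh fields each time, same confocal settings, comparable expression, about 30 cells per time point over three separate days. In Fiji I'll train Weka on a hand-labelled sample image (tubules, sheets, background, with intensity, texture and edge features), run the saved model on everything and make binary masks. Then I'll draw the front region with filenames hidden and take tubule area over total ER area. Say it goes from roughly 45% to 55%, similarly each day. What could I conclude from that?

Let's start with what the number measures. We're dividing pixels called tubule by all pixels called ER, so we need to ask whether ten percentage points could move between classes without the ER changing.

The obvious candidate is the classifier, since we trained it on one image. It will certainly mislabel some pixels, especially at sheet margins and dense junctions. But we apply the same saved model at both times, so a steady bias mostly shifts both values or compresses their difference. To invent this rise, it would have to relabel nearly a fifth of the original sheet area as tubule, specifically at 3 h, on all three days. That needs a systematic change in the images, such as dimming. Fresh fields avoid cumulative bleaching, settings and expression are matched, and hidden filenames protect the region drawing. So this is unlikely, and overlaying masks on a few raw images from each time and day would reveal an error that large.

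Next we can ask about geometry. As a cell advances, its front may flatten, and tubules that overlapped can separate enough to be resolved. This could contribute, because confocal imaging cannot always distinguish a true sheet from tightly packed tubules. It would take over mainly if we compared thick cytoplasm early with thin lamella late. With a consistent rule for the front region and focal plane, we're probably seeing a real opening out of the network, which is itself a change in ER organisation.

We could therefore conclude that front ER becomes modestly and reproducibly more tubular between 30 min and 3 h, by about ten percentage points of segmented area. The direction is firmer than the absolute values of 45% and 55%. The measurement doesn't tell us whether sheets convert into tubules or tubules extend into the front, or whether the change drives migration.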